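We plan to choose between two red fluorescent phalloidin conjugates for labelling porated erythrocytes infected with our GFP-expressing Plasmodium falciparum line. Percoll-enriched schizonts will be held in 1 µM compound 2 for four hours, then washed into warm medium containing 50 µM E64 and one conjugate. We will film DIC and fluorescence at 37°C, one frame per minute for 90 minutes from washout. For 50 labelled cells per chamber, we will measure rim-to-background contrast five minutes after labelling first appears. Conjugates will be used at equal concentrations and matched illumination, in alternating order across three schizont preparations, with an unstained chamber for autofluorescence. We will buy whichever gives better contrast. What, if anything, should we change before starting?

Your readout depends on phalloidin staying outside until the erythrocyte membrane porates, then binding the short actin filaments of the membrane skeleton. Compound 2 holds schizonts just before egress, and washing it out lets them resume together. E64 should block the final rupture while allowing poration, leaving you rims that persist long enough to measure.

I first wondered whether the timing would catch enough cells. Egress normally resumes within tens of minutes of washout, so 90 minutes is ample, and four hours of arrest should accumulate plenty of mature schizonts. Labelling may not have plateaued five minutes after it appears, but a conjugate that binds or enters slowly really is less useful for marking poration. An uncertainty of one frame in onset should largely average out over 50 cells.

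Next comes the optical comparison. Unbound conjugate will raise the background, but it will also be present in your real experiments, so it belongs in the score. The same goes for one dye suiting your filters better, since you are buying for this microscope. GFP should contribute little to a red channel, and the unstained chamber will reveal any bleed-through along with autofluorescence. Bleaching should be modest at one frame per minute.

Could phalloidin disturb the event itself? It stabilises actin, but it should only reach that actin after poration. Cells damaged during enrichment could label early, although they would already be bright in the first frame and so would have no onset to score. Differences between preparations and drift with schizont age are reasonably handled by testing both conjugates on each preparation in alternating order.

I would run it as written and buy the conjugate with better contrast, judging by the three paired preparation results rather than pooling all the cells. I am confident this is a fair comparison for your purpose. If the winner changes between preparations, either will probably serve you well.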